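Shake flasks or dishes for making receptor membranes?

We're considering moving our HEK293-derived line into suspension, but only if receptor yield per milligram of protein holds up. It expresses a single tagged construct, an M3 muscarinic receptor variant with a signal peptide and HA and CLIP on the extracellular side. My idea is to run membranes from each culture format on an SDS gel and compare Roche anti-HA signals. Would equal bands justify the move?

Equal HA bands would only tell you that a minor fraction of the receptor is similar. With this variant in HEK293-derived cells, Roche anti-HA gives a weak, fast-running band on denaturing blots while missing the mature, N-glycosylated receptor that accounts for most of the material. Two preparations could match on your blot and still differ substantially in yield.

Use the CLIP tag for detection. The anti-SNAP antiserum sold by NEB recognizes it and shows the mature band at around 110 kDa together with the faster one. Warm equal amounts of membrane protein to 60–65 °C in reducing sample buffer, and run non-expressing membranes beside them to rule out unrelated bands.

Load several dilutions of each preparation. Where both bands are linear, a reasonable estimate to try is their background-subtracted sum divided by the lane's total-protein signal. Without a usable linear range, measure specific binding with about 15 nM [3H]QNB, which estimates receptor able to bind ligand. Move to suspension if the yield holds up by the two-band estimate or by binding.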